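A dark clump of nuclei can be all that remains of cells fused by a fluorescent reporter virus. They lose their glow as they die, so a fluorescence count calls the worst infections uninfected. Searching for clustered nuclei recovers them. In general, structure can identify what an injury-sensitive signal gets wrong.

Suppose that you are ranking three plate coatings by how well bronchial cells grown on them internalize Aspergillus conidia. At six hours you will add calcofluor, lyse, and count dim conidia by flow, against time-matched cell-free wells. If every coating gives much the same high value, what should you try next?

This score also trusts a signal that can fade when its bearer is suppressed.

| Part | Virus assay | Uptake assay |
|---|---|---|
| Stress | Infection | Nearby epithelium |
| Weakened signal | Reporter | Wall staining |
| False verdict | Uninfected | Internalized |

Conidia in coculture can stain faintly while outside, probably through arrested germination. Cell-free controls miss this, so inflated uptake could mask differences between coatings.

Switch to scoring position, which here needs three dimensions, since a conidium resting on a cell can look internal in one plane. Prelabel the conidia, fix, and apply fluorescent wheat germ agglutinin (5 µg/mL, 30 minutes) to show host membranes. Take confocal z-stacks, and rank coatings by the share of cell-associated conidia that are fully enclosed, counting 100–200 per well.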